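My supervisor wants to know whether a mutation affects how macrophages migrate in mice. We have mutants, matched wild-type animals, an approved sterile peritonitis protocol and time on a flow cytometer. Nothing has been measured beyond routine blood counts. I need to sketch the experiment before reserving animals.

The usual first move is to inject thioglycollate and count macrophages four days later. That measures accumulation, though. A mutant that is slow both coming and going could accumulate normally. Such cancellation is plausible rather than established, but I cannot clear a genotype on totals.

I will therefore book four arms. On day 4, each genotype gets randomized to intraperitoneal PBS or 1.25 µg LPS, with lavage four hours afterward. The PBS arms supply the conventional comparison anyway. From geometric mean live macrophage counts, I calculate R = LPS/PBS, then Q = mutant R/wild-type R, taking its confidence interval from the interaction in a log-count model. Q above 1 points toward defective exit.

A pilot must show clear wild-type loss and will estimate s, the standard deviation of natural-log counts. For 80% power, each arm needs about 32s²/(ln Q)² animals.

I am also committing now to transwells on LPS-free cells, comparing basal and MCP-1-driven movement separately. Migration only counts as normal if both assays' intervals meet my preset equivalence margins.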